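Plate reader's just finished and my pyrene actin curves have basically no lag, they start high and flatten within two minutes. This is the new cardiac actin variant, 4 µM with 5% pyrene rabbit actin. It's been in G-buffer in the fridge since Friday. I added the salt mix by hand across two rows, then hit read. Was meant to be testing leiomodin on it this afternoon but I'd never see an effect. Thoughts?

Most likely your actin formed oligomers in the fridge, and these seeds abolish the lag. Adding salt by hand across two rows probably also hid the start of the curves. The variant could really nucleate faster, but exclude those two first.

Read a well in G-buffer without salt against fresh rabbit actin with the same labeling. A high baseline points to existing polymer, though a normal one won't exclude a few seeds. Then add salt to that well alone and read immediately. If the lag returns, it was dead time.

For this afternoon, spin both the variant and the pyrene stock at 100,000 g for an hour at 4 °C, take the top two thirds and remeasure the concentrations. Try 2 µM, exchanging to magnesium with 0.2 mM EGTA and 50 µM MgCl2 for just two minutes beforehand. Start a few wells at a time with a multichannel. Once you have a reproducible lag, titrate leiomodin from about 5 to 100 nM.

If there's still no lag, gel filter into fresh G-buffer and use the trailing half of the monomer peak that day, since spinning leaves small oligomers behind. If it still outruns identically treated wild type, it's probably a real property of the variant, and dropping toward 1 µM should give you room to see leiomodin work.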